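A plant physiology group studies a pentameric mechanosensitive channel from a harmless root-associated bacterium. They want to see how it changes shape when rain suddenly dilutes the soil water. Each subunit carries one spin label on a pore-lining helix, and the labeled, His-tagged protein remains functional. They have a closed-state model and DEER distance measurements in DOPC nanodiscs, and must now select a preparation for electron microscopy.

Five labels on a circle of radius R produce two separations, 1.18R and 1.90R. If a fraction f of channels expands, the measured distribution becomes P = (1 − f)Q + fE, where Q and E are the normalized closed and expanded distributions.

Taking cumulative sums F gives F_P − F_Q = f(F_E − F_Q). Thus Σ|F_P − F_Q|Δr, for bin width Δr, grows with f, while Σ√(PQ) drops from one.

What raises f? Thickness matching suggests short lipids, but it ignores the scaffold. With available area A and N lipids per leaflet, each lipid must cover A/N, so retaining fewer could generate tension. This may explain why long, high-melting DSPC expands E. coli MscL in discs while DMPC does not. Both the explanation and its reach to other channels are unconfirmed.

Accordingly, test DSPC, dissolved in 20 mM cholate and 0.05% DDM, at 1:1:80 channel:MSP1D1:lipid. Allow 40 minutes at ambient temperature, extract detergent overnight at 4 °C, and nickel-purify. Simulate Q, limit multispin artifacts by lowering pump efficiency, and image only if both scores reproducibly move beyond their DOPC values.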